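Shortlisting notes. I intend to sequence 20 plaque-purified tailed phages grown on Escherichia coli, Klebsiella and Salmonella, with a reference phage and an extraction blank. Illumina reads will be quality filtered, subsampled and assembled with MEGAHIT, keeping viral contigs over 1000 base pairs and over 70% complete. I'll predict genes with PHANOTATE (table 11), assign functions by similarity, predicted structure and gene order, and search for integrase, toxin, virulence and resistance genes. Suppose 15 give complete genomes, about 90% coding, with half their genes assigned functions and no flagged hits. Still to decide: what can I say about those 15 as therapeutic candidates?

I'll trace the DNA from plaque to annotation. Each lysate contains my phage, host debris and possibly induced prophages. Extraction carries some of each forward, then subsampling and contig filtering discard most of the minor material. Could I lose part of the phage itself, including an unwanted gene? That matters for partial assemblies, but these 15 are complete, and at adequate depth there is little room for a missing module. What I leave behind is mainly evidence about lysate purity and packaged host DNA, so my conclusion applies to the genomes. Mapping the full read sets back would help assess the remainder.

Next, DNA becomes predicted protein. If a phage reads TAG or TGA as an amino acid, table 11 would split its genes and might hide a hit. To matter, that would have to break up many genes, typically lowering coding density and leaving conspicuously fragmented structural proteins. PHANOTATE can fill gaps with short calls, so density alone is imperfect reassurance. Still, about 90% coding with half the genes assigned is normal, and reassignment is not expected in the usual cultured phages of these hosts. I see no reason to doubt table 11.

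Finally, proteins become functional labels, and half drop out as unknown. An unfamiliar harmful gene could sit there, but that fraction is ordinary for phages, and known integrases, toxins and resistance determinants are comparatively recognisable. Some temperate phages persist without an integrase, so I would also read the existing annotations for repressors and partition genes. Nothing here points that way.

I can therefore shortlist all 15 as having complete genomes, consistent with a lytic lifestyle, with no detected integrase, toxin, virulence or resistance genes. They pass the genomic screen and merit host-range, killing, lysogeny, transduction and preparation-purity testing, which must precede any claim of clinical safety or efficacy.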